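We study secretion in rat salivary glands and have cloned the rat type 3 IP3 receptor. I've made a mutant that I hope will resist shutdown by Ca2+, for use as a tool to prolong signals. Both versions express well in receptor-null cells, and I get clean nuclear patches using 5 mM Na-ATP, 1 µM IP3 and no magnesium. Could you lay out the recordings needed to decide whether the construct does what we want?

An IP3 receptor's Ca2+ response curve depends on free ATP, which in cells is some 10 to 100 times scarcer than Mg-ATP. At saturation, a mutant with weakened inhibition can shut down like wild type, and adjusting IP3 will not separate them. Your present recipe alone could make you discard a useful construct.

1. Titrate free ATP on wild type at fixed IP3 and activating Ca2+ to find its EC50. Human type 1 has an EC50 around 150 µM and is compared at 100 µM, but subtypes differ, so you need your own value.
2. Make the main genotype comparison near that EC50, without Mg2+ and with 1 µM IP3. This choice matters most. If you later add Mg2+, calculate free ATP.
3. Prepare each solution with a suitable chelator, then calculate and measure free Ca2+. Changing ATP changes Ca2+ binding.
4. Begin with 0.05, 0.2, 1, 10, 30, 100 and 300 µM Ca2+. Lower ATP can push the curve rightward, so extend the series if needed and put most replicates where wild-type activity drops.
5. Repeat at 5 mM ATP, using your titration to check whether this saturates type 3. Confirm any genotype difference at 10 µM IP3.
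6. Fit each limb of open probability with Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), where A1 and A2 are the plateaus, K is the midpoint and p is the steepness. You want unchanged activation with higher mutant Po during inhibition.
7. Omit IP3 to verify that the mutant stays closed.
8. Image expression-matched cells for increased agonist sensitivity, spontaneous puffs and slower puff decay. If only the cells differ, revisit your pipette solution.

The basis for this advice is a small amount of work on one site in human type 1 homotetramers. Your paired ATP conditions will show whether it carries over to rat type 3.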